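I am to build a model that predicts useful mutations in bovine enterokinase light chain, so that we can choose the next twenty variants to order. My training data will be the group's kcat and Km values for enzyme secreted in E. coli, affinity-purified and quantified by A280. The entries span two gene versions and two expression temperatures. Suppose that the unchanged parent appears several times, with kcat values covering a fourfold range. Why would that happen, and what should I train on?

Preparations of this enzyme made with different codons or temperatures can disagree severalfold in apparent kcat, even after an active-site resin. I can't say why. The conditions might change how much protein is fully functional, or I might be seeing ordinary batch scatter, enlarged by fits that separate kcat and Km badly. It isn't established that such gaps reproduce between preparations. Either way, a model trained on the pooled values could assign production differences to mutations.

Before discarding entries or ordering genes, I'll have the parent purified at least twice per condition, then compare low-substrate specific activity and fitted constants on one plate. If conditions differ more than replicates, I'll train only on variant-to-parent ratios from the same gene version and temperature. If replicates scatter widely, our preparation and quantification need improving first. If only kcat and Km move, in step, I'll train on kcat/Km.

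Matched ratios can still reverse between conditions. Whatever the check shows, I'll hold the order until the most influential variants have been confirmed beside the parent in matched, independent preparations under two conditions, with active sites titrated where possible.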